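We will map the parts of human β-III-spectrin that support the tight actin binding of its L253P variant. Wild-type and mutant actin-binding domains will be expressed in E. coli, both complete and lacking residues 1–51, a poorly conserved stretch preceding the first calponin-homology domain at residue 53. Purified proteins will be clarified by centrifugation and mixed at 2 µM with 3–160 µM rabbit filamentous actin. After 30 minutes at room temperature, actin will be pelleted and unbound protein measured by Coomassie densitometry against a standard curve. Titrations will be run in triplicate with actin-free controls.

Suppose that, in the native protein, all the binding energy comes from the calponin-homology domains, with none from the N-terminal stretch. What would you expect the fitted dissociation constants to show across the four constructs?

Your truncated proteins could differ from their parents in folding as well as length. The cut is close to the first calponin-homology domain, and L253P may already reduce stability. However, these domains fold as largely self-contained units, you leave both intact, and room temperature is mild. Even a several-degree drop in melting temperature should leave nearly all the protein folded, whereas doubling the apparent wild-type Kd would take roughly half of it being unfolded. Clarification and actin-free spins deal with aggregates, and a thermal melt would check for soluble damage. I think this is unlikely to change the result.

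They also differ in staining. Losing 51 residues removes roughly a sixth of the mass, so against a full-length molar standard, some free truncated protein would be scored as bound. That could shift a weak Kd by tens of percent, but would not disguise tight binding as weak. The error cancels if you use each construct's own standard or normalise to its actin-free supernatant.

What will not cancel is saturation at the tight end. With 2 µM protein and 3 µM actin, a Kd of 1 µM leaves about 37% free, 0.1 µM leaves about 8%, and 0.01 µM leaves about 1%. The last two are hard to distinguish by Coomassie, and higher actin concentrations add little. You would readily see a return to weak binding, but could miss a severalfold change within the submicromolar range.

On your assumption, I expect two pairs. Complete and truncated wild type should have similar, weak affinities, roughly tens of micromolar. Complete and truncated L253P should both bind far more tightly, probably below a micromolar and near saturation from the first point. Fit with the quadratic binding equation, and report the mutant values as upper limits if they saturate. Truncation should leave the mutant's advantage intact.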